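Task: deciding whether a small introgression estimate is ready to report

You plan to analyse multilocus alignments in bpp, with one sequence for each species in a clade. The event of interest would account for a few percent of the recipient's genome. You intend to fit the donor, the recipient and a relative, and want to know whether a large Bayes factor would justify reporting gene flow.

**Problem.** A decisive verdict can appear or disappear when you change the species or the other gene-flow events modelled. A single triplet conceals this. Extra triplets and summary tests offer no protection, since all can favour an event that the full analysis rejects. The behaviour is established for one weak event in Drosophila protein-coding data; check for it in other groups too.

**Cause.** Nobody yet knows. Single sequences may constrain population sizes poorly and, when unphased, distort gene trees. Alternatively, flow into an ancestor may be credited to the recipient when its close relatives are missing.

**Procedure.**

1. Divide the loci randomly into halves, and keep the priors constant throughout.
2. On one half, fit three species, about five, and all species. Do not skip the last, although roughly ten species and over a thousand loci need several days per run.
3. Fit each larger set with and without the other major events, always keeping the lineages involved.
4. Compare Bayes factors for the focal event. Above 100 is support, 0.01 or below is rejection, and everything between is inconclusive.
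5. If the verdicts conflict or remain inconclusive, report the event as unresolved.
6. Otherwise, confirm on the second half and report that verdict, bearing in mind that every run could share a bias.

This check has not been tested against other approaches. It reveals conflicts but cannot say why they occur or which verdict is correct.

**If the event is unresolved.** Two follow-ups are reasonable, though neither is a proven fix. First reuse the data to try ancestral branches and an unsampled donor, retaining the recipient's closest relatives. Then consider several phased individuals per species, especially the recipient.

Claim introgression only when support survives both kinds of change, including the all-species run.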